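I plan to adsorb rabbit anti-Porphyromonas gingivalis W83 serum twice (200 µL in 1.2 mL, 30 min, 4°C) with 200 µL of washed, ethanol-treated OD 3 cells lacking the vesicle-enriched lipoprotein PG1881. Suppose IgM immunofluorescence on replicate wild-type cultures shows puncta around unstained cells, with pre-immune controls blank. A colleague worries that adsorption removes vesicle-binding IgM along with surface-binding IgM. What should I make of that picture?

Let's follow the antibodies through the tube. We start with IgM against many W83 antigens and offer it cells lacking PG1881. Antibodies to accessible shared antigens leave with the pellet, while those against PG1881, or anything else scarce on those cells, stay in solution.

Vesicles bud from the outer membrane, so our colleague is right that some vesicle-binding IgM will go, including antibodies to shared polysaccharides and proteins. To defeat the experiment, though, that loss would have to leave too little to see. The mutant offers no PG1881 to capture its antibodies, washing removes most loose vesicles, and we are supposing that puncta remain visible. Depletion could dim them or hide some vesicles, but it does not explain their appearance. Meanwhile, the unstained wild-type cells suggest that two rounds removed surface reactivity to below detection.

Could the dots instead be antibody aggregates or nonspecific deposits? Blank pre-immune controls argue against secondary antibody precipitates and general IgM stickiness, particularly if that serum was processed identically. Debris carried over from adsorption is possible, but it would have to survive clearing and gather around the cells across replicate cultures. That is a less likely explanation than antigen released by those cells.

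So we can read the picture as the adsorption working as intended: surviving IgM recognises extracellular material, most likely vesicles, carrying antigen that is scarce or inaccessible on the cell surface. PG1881 is the leading candidate, and the colleague's concern does not overturn that reading. We should not treat the puncta as a count of all vesicles. If we want to name PG1881 as the target, we can stain the mutant with the same adsorbed serum and look for the puncta to disappear.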